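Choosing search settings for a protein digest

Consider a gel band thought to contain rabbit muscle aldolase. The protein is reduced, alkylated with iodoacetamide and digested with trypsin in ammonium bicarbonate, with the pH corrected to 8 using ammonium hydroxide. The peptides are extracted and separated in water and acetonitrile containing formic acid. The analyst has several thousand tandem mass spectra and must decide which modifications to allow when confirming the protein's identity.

Most analysts would start with fixed cysteine carbamidomethylation and variable methionine oxidation, and that choice is correct here.

More is needed when peptides have met trimethylamine, triethylamine or tripropylamine. Aldehydes in these bases, including new or distilled stocks, can add 12, 26 or 40 Da, respectively, to N-termini. One then searches for that shift and pretreats future reagent with a primary amine.

This digest met only ammonium bicarbonate and ammonium hydroxide as bases, and neither is a trialkylamine. Run the standard tryptic search, filter at a 1% false discovery rate and inspect the sequence coverage.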